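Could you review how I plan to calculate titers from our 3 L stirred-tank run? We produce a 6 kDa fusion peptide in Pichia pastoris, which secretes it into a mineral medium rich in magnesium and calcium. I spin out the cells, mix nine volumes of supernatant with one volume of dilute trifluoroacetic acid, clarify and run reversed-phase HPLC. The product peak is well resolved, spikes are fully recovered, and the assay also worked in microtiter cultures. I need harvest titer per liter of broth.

A hasty review might dismiss your HPLC values as severe underestimates and replace them with less precise gel readings. That concern belongs to E. coli with strong Lpp knockdown in stirred tanks. Those cells shed outer membrane vesicles that probably keep peptide from being extracted by acid, even when spikes look fine. Your host is a yeast, with neither Lpp nor a bacterial outer membrane, and its secretory pathway delivers soluble peptide into the medium. The magnesium and calcium do not change that. Go ahead with HPLC.

1. Take replicate samples of well-mixed harvest broth. Determine the liquid volume fraction, since cells can occupy a substantial part of a dense yeast culture.
2. Pellet the cells, then acidify and clarify the supernatant as you have been doing. Keep handling times consistent and samples cold to limit degradation.
3. Prepare a purified peptide dilution series covering the expected concentrations. Inject the same volume of standards and samples, and fit peak area against the concentration in the vial.
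4. Run a medium blank and a supernatant from cells making no product to check for overlapping peaks. Keep a spiked sample as your routine recovery control.
5. Integrate the intact product peak, excluding fragments. Dilute and reinject any sample above the calibrated range.
6. Subtract the calibration intercept from the area and divide by the slope. Multiply by 10/9 for the acid addition, and by any further dilution factor, to obtain the supernatant concentration.
7. Multiply that concentration by the liquid volume fraction to obtain titer per liter of broth. Omitting this correction would overstate the result.

Report the mean and spread of the replicates, and state that the figure refers to whole broth. Because your spike and your secreted product are both free in solution, the recovery you measured is meaningful evidence that the preparation works.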